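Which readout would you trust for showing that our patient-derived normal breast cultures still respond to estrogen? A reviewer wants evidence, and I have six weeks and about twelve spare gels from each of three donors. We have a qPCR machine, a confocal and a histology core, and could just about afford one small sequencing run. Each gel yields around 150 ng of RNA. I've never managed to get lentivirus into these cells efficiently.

I'd trust qPCR for direct estrogen targets, with induction blocked by fulvestrant. That shows a functional, ER-dependent response, fits your RNA yield and needs no virus.

For each donor, assign three gels each to vehicle, 10 nM estradiol and estradiol plus 1 µM fulvestrant. Give them 48 hours in phenol red-free medium without estrogen or unstripped serum, then treat for 24 hours. Reverse transcribe about 100 ng per gel, which comfortably covers GREB1, PGR, TFF1, AREG, H19, ESR1 and two reference genes such as RPLP0 and TBP. Validate the primers on MCF7 cells first, and run one donor before committing the others. PGR usually rises, but the responding genes vary between labs, so use that donor to check which respond in your cultures. Flat PGR and TFF1 alone don't rule out a response. If induction is weak, consider treating some gels for seven days.

Use the remaining three gels for the same conditions over 72 hours, then have the core section them and stain for ER and PR. More PR-positive nuclei would provide protein evidence and can reveal a responding minority that bulk RNA dilutes. Embed the gels in agarose first so they survive processing, and score them blind.

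Plot each donor's fold change separately, because your biological n is three and the size of the response will vary. Consistent induction with fulvestrant reversal should answer the reviewer. I'd skip sequencing unless they asked for a genome-wide response, since turnaround and donor variation make it a gamble in six weeks, but freeze any leftover RNA.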